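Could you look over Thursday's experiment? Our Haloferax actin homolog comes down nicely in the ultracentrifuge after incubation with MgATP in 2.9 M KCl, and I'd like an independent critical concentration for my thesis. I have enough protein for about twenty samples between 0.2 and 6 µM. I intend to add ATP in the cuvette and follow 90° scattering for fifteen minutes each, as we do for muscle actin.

Those traces could stay flat, because a haloarchaeal actin that pellets may need a crowding agent to scatter detectably. First test 6 µM with and without 17.6% PEG 8000, alongside ADP and protein-free controls, watching for crystals. If the ATP-specific signal needs PEG, include it throughout. Replace the short recordings with tubes incubated for three hours at 37 °C, then read at 315 nm. Fit blank-subtracted intensity against concentration C with I = b + m·max(0, C − Cc). Expect Cc near your PEG-free pelleting threshold, but check, since these conditions rest on one protein.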